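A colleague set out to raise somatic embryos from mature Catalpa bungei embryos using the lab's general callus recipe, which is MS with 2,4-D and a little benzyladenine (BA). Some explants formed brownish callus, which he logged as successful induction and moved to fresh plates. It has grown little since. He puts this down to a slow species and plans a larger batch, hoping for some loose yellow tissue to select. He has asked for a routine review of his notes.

A larger batch would probably repeat the loss. Brown callus is what these embryos tend to make on 2,4-D with scant cytokinin, and it dies after subculture. It should be logged separately from healthy growth.

He should restart in the dark on MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA). Going up to 2.0 mg/L BA mainly adds browning. He should also change what he selects, because firm green callus is the tissue that eventually becomes embryogenic.

That takes two further media. The first is DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, on a 16-hour day. Whatever turns yellow-green must then return to MS salts, at 1.5 strength, with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Only a minority will convert.

Support for this route is narrow, and it is unclear whether the auxin or the shortage of cytokinin undermines the general recipe. He should follow a small batch through to embryos before scaling up.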